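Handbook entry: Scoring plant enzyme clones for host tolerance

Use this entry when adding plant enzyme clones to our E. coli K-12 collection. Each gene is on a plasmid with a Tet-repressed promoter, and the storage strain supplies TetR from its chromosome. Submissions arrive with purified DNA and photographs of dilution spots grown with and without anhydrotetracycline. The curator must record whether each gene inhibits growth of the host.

The customary practice is to score the induced spots alone, but this can pass an inhibitor as harmless. Inducer may leave enough TetR bound to hold the enzyme below a harmful level, and neither extra inducer nor reduced repressor guarantees full expression.

1. Transform equal amounts of every clone into one batch of a matched strain lacking TetR. This removes repression, so inhibitors reveal themselves by yielding few colonies.
2. Run empty vector, a known inhibitor and a no-DNA sample to establish the baseline, the positive response and the background.
3. Transform the storage strain with the same DNA, omitting inducer. Normal yields exclude a faulty preparation.
4. Divide each clone's colonies per microgram by empty vector's within each strain, because competence differs between strains.
5. Repeat, and flag ratios below about 0.01, since harmless clones can drop tenfold. This boundary has only narrow support from mycobacteria, so adjust it to our replicate variation.
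6. Record inhibition if either test reproducibly shows it. Otherwise, record tolerance at the expression achieved once repressor-free transformants grow normally and their promoter and insert are verified, because mutations can mimic tolerance.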